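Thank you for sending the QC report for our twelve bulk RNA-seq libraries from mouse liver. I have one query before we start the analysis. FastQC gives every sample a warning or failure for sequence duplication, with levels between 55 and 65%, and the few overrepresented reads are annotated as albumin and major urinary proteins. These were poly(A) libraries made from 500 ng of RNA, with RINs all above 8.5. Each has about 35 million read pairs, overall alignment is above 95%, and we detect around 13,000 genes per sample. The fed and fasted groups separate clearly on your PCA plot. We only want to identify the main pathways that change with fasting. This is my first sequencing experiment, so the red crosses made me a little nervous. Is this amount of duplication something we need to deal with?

No, this level of duplication is normal for liver RNA-seq, and you can go ahead with the analysis. FastQC's thresholds assume a random, diverse library such as genomic DNA. Liver devotes much of its mRNA to a few genes, including albumin and the major urinary proteins, so identical reads often come from separate molecules. Your RNA input, alignment rate, gene counts and PCA all point to good libraries.

Keep the duplicates in, because removing them without unique molecular identifiers discards real signal from highly expressed genes. From here, I would do the following:

- Analyse raw gene counts with DESeq2, keeping genes with at least ten counts in as many samples as your smaller group contains. Include sex or batch in the model if either varies.
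- Compare fasted with fed at an adjusted p-value below 0.05. Set fed as the reference, so that positive fold changes mean higher with fasting.
- Rank all tested genes by the Wald statistic and run gene set enrichment with fgsea. The mouse Hallmark sets give a manageable overview, and Reactome adds detail.

As a check on labels and direction, Pck1, Cpt1a and Cyp4a14 should rise with fasting, while Fasn and Srebf1 should fall. Expect the main pathway changes to include more fatty acid oxidation and less fatty acid and cholesterol synthesis.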